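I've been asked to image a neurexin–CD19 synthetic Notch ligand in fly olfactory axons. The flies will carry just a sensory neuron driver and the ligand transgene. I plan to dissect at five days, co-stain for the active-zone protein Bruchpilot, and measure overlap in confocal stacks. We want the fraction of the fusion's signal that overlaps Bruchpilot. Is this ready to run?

I'm judging a construct by where it sits, which can flatter it whenever the real claim concerns something it must do afterwards. In tracing, a nicely enriched neurexin ligand can still label non-partners, probably through residual ligand at nonsynaptic contacts. Experience varies between labs, so anyone mapping connections should test their fusion against known non-partners, starting with synaptobrevin or syndecan.

But that error needs a further step for the stain to stand in for, and I have none. These flies have no receptor to activate, and I'm naming no partners. Position is the very thing I've been asked to measure, and any ligand along the shafts will simply be visible there.

The plan is ready. I'll stain as usual, score the overlap, and report the fraction of the fusion's signal that overlaps Bruchpilot.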